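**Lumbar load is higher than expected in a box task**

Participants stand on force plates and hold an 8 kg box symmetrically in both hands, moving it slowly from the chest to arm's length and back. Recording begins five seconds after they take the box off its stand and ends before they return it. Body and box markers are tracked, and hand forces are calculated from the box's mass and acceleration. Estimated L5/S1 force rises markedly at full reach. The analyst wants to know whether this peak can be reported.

**Likely cause**

The rise is what the mechanics predict. Reaching lengthens the moment arm of the box and arms about the lower back, so the back muscles pull harder and joint force increases.

Calculated hand forces become unreliable when a surface shares the weight, as at pickup and placement. There they can overstate spinal peaks by up to about a quarter and displace them in time. Here, however, recording starts well after the box leaves the stand and stops before it returns. The hands bear the entire load in every frame, so the usual calculation is appropriate.

**What to do**

1. Confirm the box's mass, and obtain its acceleration from the filtered marker trajectories.
2. Give each hand F = −(m/2)(a − g), with m the mass, a the acceleration and g the gravity vector. With this box stationary, each hand should receive about 39 N downwards.
3. Apply those forces along with the measured ground reactions. Do not also add the box as a body with mass, which would count it twice.
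4. Run inverse dynamics and the joint load analysis as normal.
5. Make the routine check of the vertical pelvis residual, the artificial force needed to balance the model. Its peak and root-mean-square should be below 5% of the peak and root-mean-square net external force, respectively. Experience with modelled hand forces differs between labs, so confirm this on your own recordings.
6. Take the maximum over the whole recording, and note the reach distance at which it occurs.

**What to report**

If the residuals pass, report the peak as the simulated L5/S1 force for symmetric holding and reaching. This task gives no reason to fit instrumented handles or to treat the beginning and end of the recording as provisional.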